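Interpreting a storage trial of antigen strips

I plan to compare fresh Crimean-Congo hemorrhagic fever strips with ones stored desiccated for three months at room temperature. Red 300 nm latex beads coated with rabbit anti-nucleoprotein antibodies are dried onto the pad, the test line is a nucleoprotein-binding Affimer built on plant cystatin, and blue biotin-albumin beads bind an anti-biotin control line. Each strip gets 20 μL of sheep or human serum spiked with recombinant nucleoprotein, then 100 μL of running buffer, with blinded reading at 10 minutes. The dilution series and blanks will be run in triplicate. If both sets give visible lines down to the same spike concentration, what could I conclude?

Let's follow the nucleoprotein. It starts in serum, where some may aggregate or stick to the tube, but shared fresh dilutions make those losses equal for both sets. It then meets the red beads, which must rehydrate, bind it and travel to the Affimer. Storage could leave beads in the pad or weaken either binder, and the blue line would mainly tell us about flow. However, the red line tests that whole chain, and a serious loss would show at the lowest spikes.

Could something else hold red beads there? Aggregated beads or serum antibodies bridging the reagents might, but they would also mark our serum blanks, so clean blanks dismiss that.

Finally, our eyes turn captured beads into a yes or no. With tenfold dilutions we could miss a severalfold loss, whereas twofold steps would hide only about a twofold one.

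With negative blanks and valid control lines, we can conclude that three months of desiccated room-temperature storage preserved the visual detection limit for recombinant nucleoprotein in the sera tested, to within about one dilution step. That is sound evidence of stability under those conditions, although it doesn't establish performance with clinical samples or after hotter, more humid or longer storage.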